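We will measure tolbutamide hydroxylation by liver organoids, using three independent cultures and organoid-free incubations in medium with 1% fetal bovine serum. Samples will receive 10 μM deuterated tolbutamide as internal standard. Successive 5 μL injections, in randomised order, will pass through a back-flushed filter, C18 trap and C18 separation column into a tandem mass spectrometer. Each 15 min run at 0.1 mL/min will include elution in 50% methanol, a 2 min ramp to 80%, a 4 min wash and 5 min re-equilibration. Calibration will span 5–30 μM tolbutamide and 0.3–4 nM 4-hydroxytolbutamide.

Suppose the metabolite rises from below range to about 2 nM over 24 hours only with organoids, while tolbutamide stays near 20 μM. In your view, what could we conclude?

The two measurements differ greatly in scale. Forming 2 nM of product from 20 μM of substrate is a conversion of about 0.01%, far below the precision of the tolbutamide measurement. A steady parent concentration is therefore exactly what we should expect, and the appearance of product is the informative readout. Both reported concentrations lie within their calibration ranges.

With a ten-thousand-fold excess of parent, it is reasonable to ask whether the small signal could come from something other than metabolism, such as an impurity in the drug, spontaneous oxidation, or carryover on the filter and trap. To explain the result, though, such a source would have to grow with incubation time and appear only with organoids. The starting samples and organoid-free incubations contain the same tolbutamide, serum and internal standard, yet they remain below range. That excludes a meaningful contribution from the reagents or from reactions in the medium. Carryover is limited by the back-flush and wash, and with randomised injections any remainder would be scattered across samples and controls. It would not produce an organoid-specific time course.

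The deuterated parent will not track the metabolite's ionisation perfectly, which may affect the exact concentration, but that would not plausibly create a rise to more than six times the lowest standard. Three independent cultures allow the rise to be assessed as a reproducible property of the preparation.

We can conclude that the organoids convert tolbutamide to 4-hydroxytolbutamide and release it into the medium, reaching about 2 nM in 24 hours. This is good evidence of functional tolbutamide hydroxylase activity, which in human liver cells is mainly due to CYP2C9, with turnover too small to deplete the substrate measurably.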